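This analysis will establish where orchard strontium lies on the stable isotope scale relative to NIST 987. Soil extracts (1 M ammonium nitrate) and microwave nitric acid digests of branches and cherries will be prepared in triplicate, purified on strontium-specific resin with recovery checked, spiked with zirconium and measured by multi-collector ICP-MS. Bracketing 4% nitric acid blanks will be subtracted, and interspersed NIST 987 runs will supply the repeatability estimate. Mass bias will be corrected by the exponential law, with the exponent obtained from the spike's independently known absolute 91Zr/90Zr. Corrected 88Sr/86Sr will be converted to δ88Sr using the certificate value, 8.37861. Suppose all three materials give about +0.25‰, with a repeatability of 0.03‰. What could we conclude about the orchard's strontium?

The 0.25‰ signal must be compared with the correction used to obtain it. Multi-collector mass bias in this region is roughly 2% per mass unit, or about 40‰ on 88Sr/86Sr. Transferring the zirconium exponent to strontium assumes that both elements fractionate identically, yet a mismatch of only about 0.6% would produce the whole result. Differences of the order of a percent are plausible between elements with different ionisation and transmission behaviour. Knowing the true 91Zr/90Zr does not remove that mismatch.

Such an offset would largely cancel if samples were referenced to NIST 987 measured and corrected in the same way. Here they are divided by the certificate value, so it remains. The certificate's own uncertainty, roughly 0.4‰, also enters and exceeds the signal. The standard runs supply only scatter, and they could repeat to 0.03‰ while themselves averaging +0.25‰.

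Fractionation on the resin is a smaller concern. Early and late fractions differ isotopically, so substantial losses could shift the result by tenths of a per mil, but the planned recovery check would reveal those losses.

As calculated, the results show only that soil extracts, branches and cherries are indistinguishable at about the stated precision, since they share the calibration offset. They do not establish that the orchard is 0.25‰ heavier than NIST 987, even though that is a plausible terrestrial value. The remedy is to apply the same zirconium correction to the interspersed standards, matched in acid, concentration and Zr/Sr ratio, and calculate δ88Sr against the mean of the neighbouring standard runs. If those standards read +0.25‰ against the certificate, the orchard lies near zero, and if they read zero, the +0.25‰ stands.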